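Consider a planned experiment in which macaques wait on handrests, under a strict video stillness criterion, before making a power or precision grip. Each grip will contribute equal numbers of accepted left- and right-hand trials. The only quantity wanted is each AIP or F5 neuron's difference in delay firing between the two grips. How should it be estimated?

Write a neuron's mean delay rate as

r(g,h) = b + G(g) + H(h) + M(h),

where b is baseline, G is the grip contribution, H is hand planning, and M is any firing caused by small hand-specific movements.

We allow for M because movements below a stillness threshold can disclose the instructed hand. This is established for a lone macaque, and their effect on firing remains conjecture. Subtracting left from right gives ΔH + ΔM, which firing alone cannot separate. That is why a claim about hand planning calls for first decoding the instruction from each animal's motion.

Here the contrast is between grips, with the hands equally represented. Averaging over hands gives

mean r(g) = b + G(g) + mean H + mean M.

The last two terms are identical for both grips, so

mean r(power) − mean r(precision) = G(power) − G(precision).

No grip-specific motion term is needed at the resolution of hand luminance and position, since such traces do not reveal grip, though they could overlook finger shaping. Take the ordinary difference in mean rates and report it as grip tuning.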